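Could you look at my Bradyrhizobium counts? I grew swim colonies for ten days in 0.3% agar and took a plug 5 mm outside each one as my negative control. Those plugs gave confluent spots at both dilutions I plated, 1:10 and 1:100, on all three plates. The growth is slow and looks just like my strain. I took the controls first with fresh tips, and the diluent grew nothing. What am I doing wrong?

Most likely your technique is fine and there really are Bradyrhizobium cells 5 mm out. The visible edge is not where the population ends: a thin, hazy layer of agar can hide many cells, and some probably swim ahead without growing dense enough to see. Plan for roughly 10⁷ CFU/ml a few millimetres out, which would put about a thousand cells in a 10 µl spot at 1:100. Your strain and agar may give a different figure. Your clean diluent and sampling order argue against carryover.

Next time, use a plug from an uninoculated plate of the same batch, incubated alongside, as the negative control. On the inoculated plates, take plugs at 5, 10 and 20 mm beyond the edge and as far away as possible, working inwards with fresh tips. Homogenise equal volumes and spot 10 µl of each tenfold dilution down to one in a million, including undiluted samples for the distant plugs and the blank. Expect countable spots around 10⁻⁴ total dilution for the nearest plugs. Count as soon as colonies are distinct, since gummy ones soon merge.

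Counts that fall with distance would confirm spread from the colony. Similar counts everywhere could mean that cells have crossed the whole plate, or that surface water carried them. In that case, sample a few days earlier, let the inoculum soak in, and keep plates level with condensation off the agar. Growth from the uninoculated plate would point to the medium or tools, and that is when I would check identity by restreaking and 16S sequencing.

If you need cell-free agar from the same plate, use a larger dish or an earlier harvest and confirm it by plating. Avoid clear gaps between colonies, which can hold even more cells. Don't subtract the present outside counts as background, since they are probably part of your population.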